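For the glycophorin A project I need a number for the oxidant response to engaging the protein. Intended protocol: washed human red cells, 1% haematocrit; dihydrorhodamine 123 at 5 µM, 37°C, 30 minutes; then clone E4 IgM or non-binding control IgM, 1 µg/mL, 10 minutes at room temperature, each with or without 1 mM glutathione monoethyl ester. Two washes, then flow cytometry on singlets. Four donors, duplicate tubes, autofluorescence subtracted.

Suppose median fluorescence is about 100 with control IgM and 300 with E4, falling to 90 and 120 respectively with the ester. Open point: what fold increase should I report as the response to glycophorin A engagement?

Let's put rough amounts on the board. At 1% haematocrit we have about 100 million cells per mL, each with up to a million glycophorin A molecules. IgM at 1 µg/mL is about 1 nM, or 6,000 molecules per cell, so we engage only a small share and our number belongs to this dose. The probe supplies about 30 million molecules per cell, so it is unlikely to run out.

That much IgM can agglutinate red cells, and clumps look brighter. But tripling the median would require most gated events to be clumps. We gate singlets, and the ester removes most of the increase, although ten minutes with 1 mM of this mild thiol should hardly dismantle IgM.

Could any antibody that binds the membrane do this? The non-binding control doesn't formally exclude that, but red cells lack Fc receptors and the phagocyte respiratory burst, and washing removes complement. Antibodies can generate traces of oxidant themselves, but the control supplies the same nanomolar amount. A generic effect large enough to triple the signal is unlikely.

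We should report a threefold increase in rhodamine 123 fluorescence with E4 over control IgM, 300 against 100, calculated per donor. The ester cuts the antibody-induced increment from 200 to 30, or by 85%, supporting an oxidant origin. We shouldn't subtract the ester values and claim 18-fold, because the ester doesn't define a true zero and the denominator would be only 10. Since the baseline includes dye oxidised during loading, threefold describes accumulated signal under this protocol, rather than the rate of oxidant production.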